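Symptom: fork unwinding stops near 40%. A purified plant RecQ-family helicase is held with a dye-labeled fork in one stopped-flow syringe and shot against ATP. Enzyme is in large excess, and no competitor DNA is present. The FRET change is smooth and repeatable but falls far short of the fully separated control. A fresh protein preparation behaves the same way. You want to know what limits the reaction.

The standard response is to blame reannealing and add a capture strand. That strand may also trap enzyme, and it leaves the order of addition untested. Starting preloaded helicase with ATP can cost about half the attainable amplitude.

Rearrange the syringes first. Hold enzyme with ATP and magnesium for five minutes at assay temperature, then shoot it against the fork. Repeat your original arrangement with the same wait and final concentrations. Try 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. Check that ATP spent while waiting, basal kcat × syringe enzyme concentration × time, is a small part of the supply.

Fit one or two exponentials and compare summed amplitudes and rates. Do this even with purely monomeric protein, because monomers can benefit too.

A higher plateau, with no such gain for an ATPase-dead mutant, shows that the protocol was limiting the yield. Report both values with their conditions. Support comes from just one enzyme, so if your plateaus match, move on to reannealing, inactivation and ATP depletion.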